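An HIV researcher would naturally assume that integrated viral copies, counted after a week, show how well a drug blocked integration. But T cells expressing viral genes are probably outgrown in the meantime. If the drug also silences the virus, treated cultures keep their copies while untreated ones lose them, and the drug looks ineffective.

Someone deleting the kinase WNK1 from immortalized macrophages might likewise expect the clones to reflect the editing. Yet those recovered tend to keep a working copy, probably because cells without one die during cloning. A starting line that lacks the relevant inflammatory death pathway allows their recovery.

We ask users to remember both, because growth between an intervention and its measurement can change which cells get measured.

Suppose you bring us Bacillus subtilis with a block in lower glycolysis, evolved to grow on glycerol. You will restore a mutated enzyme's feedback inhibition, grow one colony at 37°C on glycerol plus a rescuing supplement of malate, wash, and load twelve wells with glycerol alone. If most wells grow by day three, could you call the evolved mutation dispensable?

The preculture corresponds to the week of T cell division, or to macrophage cloning. Handicapped cells compete there with any that shed the handicap. Malate permits growth, but a mutant that breaks feedback again could also exploit the glycerol. Its descendants would make a necessary mutation look dispensable, and all twelve wells could inherit them.

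So you couldn't yet draw that conclusion. A permissive preculture containing the test substrate probably accumulates suppressors in comparable enolase-deficient E. coli, where replacing glycerol with xylose, alongside succinate, holds off escape. For Bacillus this remains a suspicion. Compare your medium with malate plus a sugar entering above the block, using about eight separate colonies and the evolved parent. Wash three times, follow each culture for at least five days, and sequence the whole restored gene from growers. Adopt the medium that supports both strains, preserves the parent's phenotype and gives the least escape.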